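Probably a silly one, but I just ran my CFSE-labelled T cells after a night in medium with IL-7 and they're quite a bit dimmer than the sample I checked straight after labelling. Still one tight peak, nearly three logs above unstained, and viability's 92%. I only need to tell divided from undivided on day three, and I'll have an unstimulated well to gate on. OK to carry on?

Yes, carry on. CFSE normally drops substantially in the first day as cells lose unbound dye and turn over short-lived labelled proteins, then fades much more slowly. One tight peak with 92% viability is good labelling, and nearly three logs leaves ample room to see division.

On day three, set the undivided gate on your unstimulated well, since the freshly labelled sample will be misleadingly bright. Put that peak near the top of the scale and use the same settings throughout. Keep the live-cell scatter gate wide enough to include the larger blasts, or you'll undercount the divided cells.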